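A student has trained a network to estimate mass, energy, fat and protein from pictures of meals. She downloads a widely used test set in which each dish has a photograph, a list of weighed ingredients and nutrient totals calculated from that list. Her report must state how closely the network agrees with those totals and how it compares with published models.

**Question 1. What should she do before calculating any score?**

She should audit the reference values without looking at her predictions, however respected the dataset is. For every target and split, she tabulates quartiles, standard deviation and extremes, watching for impossibilities such as a single serving of several kilograms. A long tail alone is expected. She then compares each ingredient with its customary portion and verifies that the ingredients sum to the totals, because a normal total mass can hide a faulty entry.

She views the photograph of each flagged dish. Where independent evidence establishes the right weight, she fixes it and recalculates mass and all nutrients. Meals that really are large remain, records beyond repair leave the corrected set, and every decision goes into a log.

**Question 2. Why would a few bad labels fail to average out?**

They can be enormous, and the standard deviation squares them. If k of n labels are too high by E, mean absolute error (MAE) increases by about kE/n and the residual standard deviation moves from s to about sqrt(s² + kE²/n). Suppose one label in 400 were 6,000 g too high. MAE would gain about 15 g, while a standard deviation of 40 g would become about 300 g. Her network would look erratic and biased low. Each nutrient suffers according to how much of it the faulty ingredient supplies.

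**Question 3. What belongs in her report?**

She scores the same predictions twice, using original labels for comparison with the literature and corrected labels for a better estimate of accuracy. Taking d as prediction minus reference, she gives MAE = mean(|d|), percentage error = 100 × MAE / that version's mean reference, and Bland–Altman limits = mean(d) ± 1.96 × SD(d). She states how many dishes were changed or excluded. She also inspects the plots for remaining isolated points, although a large residual never suffices for removal. If her audit uncovers no errors, she reports one evaluation.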